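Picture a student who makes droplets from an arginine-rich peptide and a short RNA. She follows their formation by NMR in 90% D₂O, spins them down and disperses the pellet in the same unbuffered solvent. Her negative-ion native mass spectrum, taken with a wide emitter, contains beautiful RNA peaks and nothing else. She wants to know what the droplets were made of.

Answering "just RNA" would overlook a peptide that may be plentiful. Positive charge doesn't explain its absence, since basic peptides can give strong negative ions from ordinary water. Heavy water can wipe out those signals, apparently by splitting them among sodium adducts, while RNA survives. So she should first repeat the preparation in H₂O, matching concentration, emitter and settings. If the peptide appears, the solvent was hiding it. Where D₂O is essential, a 1 µm emitter, ammonium acetate or in-source activation can restore some signal, though activation may break complexes.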